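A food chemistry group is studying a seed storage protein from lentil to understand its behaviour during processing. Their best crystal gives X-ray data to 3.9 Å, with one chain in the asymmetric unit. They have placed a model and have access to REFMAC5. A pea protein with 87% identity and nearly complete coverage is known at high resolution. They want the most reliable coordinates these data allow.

Question 1. Which setting should they fix before running anything?

They should omit hydrogens with MAKE HYDROGEN NO. Adding no parameters does not make riding hydrogens harmless: in REFMAC5, with data poorer than 3 Å, R free usually ends up roughly half a point higher. This is unexplained and may not hold for other programs or later versions, so paired runs are a useful check.

Question 2. Do such weak data call for a small, fixed X-ray weight?

No, they should keep the automatic weight. A fixed value feels cautious but more often worsens R free slightly, and resolution does not predict which value is best.

Question 3. How should they use the pea structure?

They should derive ProSMART restraints from it and refine for 40 cycles, with external weight scale 10, GMWT 0.02, DMAX 4.2 and no jelly-body restraints. They should then swap those restraints for jelly-body restraints at sigma 0.01 and run another 20 cycles. Working consecutively draws the model towards good geometry and then releases it to fit the lentil data.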